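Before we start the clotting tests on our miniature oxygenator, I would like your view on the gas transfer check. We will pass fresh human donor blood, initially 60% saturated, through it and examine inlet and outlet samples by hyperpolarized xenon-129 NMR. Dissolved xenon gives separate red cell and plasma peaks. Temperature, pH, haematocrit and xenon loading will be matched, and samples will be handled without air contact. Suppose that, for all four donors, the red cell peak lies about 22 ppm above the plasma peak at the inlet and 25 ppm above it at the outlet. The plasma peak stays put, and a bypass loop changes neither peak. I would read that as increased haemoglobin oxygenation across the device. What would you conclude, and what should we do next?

My first question is whether the peak moves in the right direction. I know, as a property of human blood, that the xenon red cell resonance moves further above the plasma resonance as saturation rises, from roughly 20 ppm apart when deoxygenated to about 25 when fully oxygenated. The curve steepens towards the top, so 22 at the inlet and 25 at the outlet fit a rise from 60% to high saturation.

But what else happens to blood in an oxygenator? It loses carbon dioxide, which raises pH, and it can change temperature or lose water. Those could reach the spectrum, but pH, temperature and haematocrit are matched. So is xenon loading, and handling without air contact prevents the outlet sample from collecting its oxygen on the bench.

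Oxygenation also changes the blood's magnetic susceptibility and how quickly xenon polarisation decays. Relaxation mainly affects peak heights and widths, whereas I am reading positions. A general field shift should move the plasma peak too, and that stays put.

Pumping, tubing and elapsed time are covered by the bypass. It doesn't reproduce contact with the membrane, so could damage there mimic the result? Substantial haemolysis would put haemoglobin into the plasma, and I would expect that to disturb the plasma peak and, if anything, bring the peaks closer. That is not the pattern. Altered haemoglobin could shift the red cell peak, but I see no source of carbon monoxide, nor an oxidant able to convert much of the haemoglobin in fresh blood during one pass. Agreement across four donors also makes a peculiar sample unlikely.

I am left with no credible rival that produces a shift of this size and direction. An oxygen transfer rate would require flow and oxygen content, but the claim is only that oxygenation increases, and these measurements support it.

I would conclude with considerable confidence that the device increases haemoglobin oxygenation, and move on to the clotting tests.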